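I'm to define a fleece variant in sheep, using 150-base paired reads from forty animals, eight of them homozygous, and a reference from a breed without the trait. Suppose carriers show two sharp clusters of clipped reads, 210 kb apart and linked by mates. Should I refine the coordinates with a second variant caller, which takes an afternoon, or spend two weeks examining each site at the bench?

Both callers would describe my animals through a template that may lack some of their DNA. Reads with no proper home can settle on a short lookalike elsewhere, and are trimmed where the likeness ends. That happens at the same base every time, and only in individuals with the extra sequence.

My reference breed could easily lack a segment on the fleece haplotype. If that segment contains a common repeat, one cluster might mark its real position and the other an untouched repeat copy. Two programs reading the same alignments could then agree on a 210 kb rearrangement that doesn't exist. This happens in cattle; in these sheep it's only a suspicion.

So I choose the bench, because a sharp, trait-linked cluster needn't be a breakpoint. I'll run long-range PCR across each site in homozygotes and noncarriers, priming in cleanly aligned flanks and allowing for much longer products than predicted, then sequence them with long reads. Any new allele gets corrected with short reads and spliced into the reference. Then I'll remap all forty. If it explains everything, both clusters should vanish.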